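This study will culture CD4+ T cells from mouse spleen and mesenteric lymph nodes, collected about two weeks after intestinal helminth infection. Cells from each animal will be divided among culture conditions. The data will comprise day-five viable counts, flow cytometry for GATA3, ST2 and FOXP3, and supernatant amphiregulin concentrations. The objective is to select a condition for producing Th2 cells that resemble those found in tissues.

The primary condition will be 100 U/mL human IL-2 plus 25 ng/mL mouse IL-33, without T cell receptor stimulation, IL-4 or anti-IFN-γ. Infection has already primed these cells, and anti-CD3/CD28 reduces ST2+ frequency and number even when IL-33 is supplied. Antibody-stimulated and IL-2-only wells will therefore serve as controls.

Conditions will be ranked within each mouse by viable count multiplied by the GATA3+ST2+FOXP3− fraction, since growth or GATA3 alone could favor ST2-negative cultures. Secreted amphiregulin will confirm identity. Support comes only from Heligmosomoides polygyrus, so other infections will require verification against these controls.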